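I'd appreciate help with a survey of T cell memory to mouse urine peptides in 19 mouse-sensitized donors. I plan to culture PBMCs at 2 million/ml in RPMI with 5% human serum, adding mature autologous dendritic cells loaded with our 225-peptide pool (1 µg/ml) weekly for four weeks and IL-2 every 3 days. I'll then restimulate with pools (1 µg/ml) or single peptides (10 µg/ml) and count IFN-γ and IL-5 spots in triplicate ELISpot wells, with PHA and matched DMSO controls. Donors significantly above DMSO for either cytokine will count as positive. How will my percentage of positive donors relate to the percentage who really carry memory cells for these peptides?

The detail that stands out is four weekly rounds of mature, peptide-loaded dendritic cells with IL-2. That is essentially a protocol for priming naive T cells, so your percentage will probably overestimate the percentage of donors with memory, possibly by a wide margin.

A single peptide stimulation followed by a short expansion mostly favours existing memory cells. Here you repeatedly supply strong costimulation and allow time for rare naive cells to expand and acquire cytokine production. Naive precursors occur at very roughly one to ten per million CD4 cells per epitope. With 225 peptides and millions of cells, most cultures will contain some, and their descendants can make IFN-γ or IL-5.

DMSO wells cannot reveal this, because newly primed cells are truly peptide-specific, and PHA only confirms that the cells can respond. Sensitized donors may well have a high true rate, which limits how far the total can rise, but you could not tell which positives reflect memory. Apparent epitope breadth would be inflated too.

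I would stimulate PBMCs once with peptides, without added dendritic cells, feed with IL-2 and read at about day 14. For firmer evidence, sort memory and naive T cells before culture and test them separately, or use an ex vivo activation-marker assay with memory markers. If you keep the present protocol, report the result as the percentage of donors with expandable peptide-reactive T cells.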